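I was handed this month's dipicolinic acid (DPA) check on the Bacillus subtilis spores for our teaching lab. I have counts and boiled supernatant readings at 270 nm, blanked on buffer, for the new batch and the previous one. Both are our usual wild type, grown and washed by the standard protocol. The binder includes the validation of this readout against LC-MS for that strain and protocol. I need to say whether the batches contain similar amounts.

Could something besides DPA be supplying my absorbance? That would worry me with an untested mutant or a changed purification, where background could make empty spores look full. I would then need unboiled controls for each preparation and terbium fluorescence. But this strain and protocol have already been validated against a specific assay, so the ordinary reading applies. I will convert A270 to concentration with DPA standards, multiply by extract volume, and divide by spore count. Then I will compare the two batches and record the result.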